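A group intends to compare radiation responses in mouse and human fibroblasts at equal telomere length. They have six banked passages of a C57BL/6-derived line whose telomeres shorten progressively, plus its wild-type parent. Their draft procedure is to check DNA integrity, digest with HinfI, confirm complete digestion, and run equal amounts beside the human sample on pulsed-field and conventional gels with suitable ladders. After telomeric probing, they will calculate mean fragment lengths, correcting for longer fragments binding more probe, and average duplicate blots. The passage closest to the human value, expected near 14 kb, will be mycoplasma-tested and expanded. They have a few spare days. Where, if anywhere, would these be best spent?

Degraded DNA, partial digestion, poor resolution of long fragments and their stronger probe signal could all distort the means, but the draft handles each. Duplicate blots address reproducibility, and mycoplasma testing is already planned. More effort on these would add little.

What HinfI releases, however, is the telomere plus whatever adjacent DNA lies before the first cutting site. Fragment length works as a proxy among human samples because that extra segment averages a few kilobases and is broadly similar between them. It should likewise rank the six mouse passages correctly, since they share a genome. Across species, there is no reason for it to cancel. Mouse subtelomeres differ in sequence, and one end of nearly every chromosome adjoins satellite-rich DNA, where a given enzyme's sites may be scarce. Confirming complete digestion cannot reveal a stretch that has no sites.

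A difference of several kilobases would matter little against the very long telomeres of wild-type C57BL/6, but it is a large share of 14 kb. Mouse and human samples could match on every blot while carrying substantially different lengths of telomeric repeat. Because short telomeres can affect radiosensitivity, that mismatch could then be mistaken for a species difference. Its size is unknown here, and the wild-type parent cannot expose it because it carries the same flanking DNA.

The spare days are best spent on one measurement that excludes the flanking sequence, made before choosing a passage to expand. Run quantitative telomere FISH on metaphase spreads from the human cells and the mouse passages nearest and above the apparent match, hybridised and imaged together. Compare signal per chromosome end, so that chromosome number and ploidy do not distort the result. If the passage chosen by blot is also closest to the human cells by repeat signal, proceed with it. If another is closer, expand that one instead, and if none is close, use passages bracketing the human value where available and drop the claim of equal length.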